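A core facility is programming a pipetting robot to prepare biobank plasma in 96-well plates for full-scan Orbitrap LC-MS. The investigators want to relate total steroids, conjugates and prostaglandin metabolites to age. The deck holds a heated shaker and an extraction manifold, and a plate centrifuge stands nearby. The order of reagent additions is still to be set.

**1. The usual program acidifies and precipitates, which can sacrifice recovery. Why?**

Bound analytes can settle with the protein, and phosphoric acid can increase losses.

**2. What should the robot do instead?**

It should dispense internal standards, proteinase K to 0.4 mg/mL and calcium chloride to 5 mM, then shake at 37 °C for 15 minutes. ZnSO4/methanol precipitation and centrifugation follow. Supernatants enter the HLB plate diluted to 25% methanol.

**3. Is a gain guaranteed?**

No, independent confirmation is lacking. Fill neighboring wells from one pool, digest half, and compare uncorrected peak areas.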